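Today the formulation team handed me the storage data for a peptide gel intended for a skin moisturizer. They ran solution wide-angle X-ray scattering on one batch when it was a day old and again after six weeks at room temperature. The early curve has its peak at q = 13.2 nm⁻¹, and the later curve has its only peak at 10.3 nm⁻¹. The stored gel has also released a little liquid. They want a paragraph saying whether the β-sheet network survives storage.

I start with the arithmetic. Using d = 2π/q, I get 0.476 nm when fresh and 0.610 nm after storage, or roughly 4.8 and 6.1 Å. Something about the packing has changed.

My first impulse is to write that the sheets have broken down. But a reflection belongs to a lattice, and strands that rearrange obliquely could keep their 4.8 Å separation while that peak vanishes. The new peak could come from sheets lying on top of one another. I shouldn't rule that out just because 6.1 Å is short of the textbook 8–12 Å. Otherwise I may send the team off to fix a breakdown that never happened.

What I need most is infrared evidence. I'll prepare the gel in D₂O from peptide cleared of trifluoroacetate, keeping concentration, acidity and counterion the same as in the X-ray samples, and read the amide I region at one day and six weeks. A fresh gel can't stand in for an old one. If a strong, narrow band near 1620 cm⁻¹ persists, that supports surviving sheets, even with some disordered signal near 1650 cm⁻¹.

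I also want cryo-electron micrographs and small-angle curves at both ages, to see whether fibrils remain. I'll fit an elliptical cylinder, take its semiaxes a and b, and compare πab over time. A growing cross section, bundles or a new sharp peak at nanometer spacings would point toward repacking. The released liquid would fit that too, though it proves little.

With the band and fibrils confirmed, I can say that the β-sheets persist in a different arrangement. Without the band, I must consider another conformation. Stacking stays a suggestion, borrowed from a handful of peptide families, unless we test it by diffraction on aligned material.

Today's paragraph will say, "Storage changes the molecular packing. The new spacing may reflect sheet stacking, and β-sheets may still be present."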